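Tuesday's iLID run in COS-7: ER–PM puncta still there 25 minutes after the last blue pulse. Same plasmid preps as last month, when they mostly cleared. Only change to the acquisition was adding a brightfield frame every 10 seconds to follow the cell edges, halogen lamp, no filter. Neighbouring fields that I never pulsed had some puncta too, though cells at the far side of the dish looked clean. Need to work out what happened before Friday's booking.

My best bet is that the unfiltered halogen kept iLID switched on. White light contains plenty of blue, and iLID takes tens of seconds to revert, so a frame every 10 seconds could keep topping it up. The condenser lights an area wider than the camera field, which fits puncta in unpulsed neighbours and clean cells far away.

For Friday, I'll put a red long-pass filter, around 600 nm, in the transmitted path, turn the lamp down and check that it's shuttered between frames. If I can't find a filter, I'll drop brightfield and follow the edges in a red fluorescence channel.

The quickest test needs about 20 minutes and a fresh dish kept in the dark. Using only 561 nm to image, I'll pulse one field and follow recovery without brightfield, expecting clearance within a few minutes. Then I'll give a distant field five minutes of Tuesday's brightfield with no blue pulses, and repeat on another with the filter in. Puncta appearing only under unfiltered light would settle it. Before then, I can check any pre-pulse frames from Tuesday for puncta already building.

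If they persist without brightfield, high expression is next, since transfections vary even with the same preps, and densely packed tethers can hold contacts together through dark-state binding. The brightest cells should then be the worst, and it might explain why last month's only mostly cleared. I'll transfect a spare dish with half the DNA, choose dim cells and shorten the activation. The longer-term fallback is a weaker SspB variant, micro if I'm using nano.

Scatter from the blue pulses could also explain the neighbours, but not 25 minutes of persistence. I'll space fields a few millimetres apart anyway, find cells under red light and allow ten dark minutes before each baseline. Tuesday's run stays out of the recovery analysis.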